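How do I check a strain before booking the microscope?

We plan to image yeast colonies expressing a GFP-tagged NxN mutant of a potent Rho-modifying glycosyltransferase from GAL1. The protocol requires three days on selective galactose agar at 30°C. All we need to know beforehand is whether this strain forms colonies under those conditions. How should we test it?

Best answer: A heavily expressed "dead" enzyme does invite caution, because a little surviving function can go a long way. In neuronal tracing, slight receptor leak apparently admits tracer to the wrong cells, creating false connections. Likewise, induced NxN can stop yeast growing, possibly through residual catalysis, and falsely suggest that catalysis is dispensable.

That error requires you to infer a mechanism from the growth, however. You only want to know whether there will be colonies. Residual activity may well be present, but any effect it has belongs in your answer.

Run an ordinary spot test. Adjust the strain and an empty-vector control to an OD600 of 1.0, and spot 4 µL of fivefold dilutions on your imaging medium. Incubate for three days at 30°C, and book the microscope if the colonies are usable.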